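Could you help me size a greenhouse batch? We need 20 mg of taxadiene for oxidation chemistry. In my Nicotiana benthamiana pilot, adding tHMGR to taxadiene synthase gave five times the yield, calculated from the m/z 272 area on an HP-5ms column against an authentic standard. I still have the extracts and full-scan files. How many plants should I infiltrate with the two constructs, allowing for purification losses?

A plant count based on that yield could leave you with a fifth of the taxadiene you need. In this species, tHMGR boosts a host compound that almost coelutes with taxadiene and also gives m/z 272, 257, 122 and 107. Search the front of your peak for its additional ions, 218, 203, 175 and 147, and infiltrate tHMGR alone. Whatever appears there without synthase is not your product. Separate the two peaks, remeasure taxadiene, and divide 20 mg by the corrected yield per plant times your fractional recovery. Until then, budget from the synthase-only yield.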